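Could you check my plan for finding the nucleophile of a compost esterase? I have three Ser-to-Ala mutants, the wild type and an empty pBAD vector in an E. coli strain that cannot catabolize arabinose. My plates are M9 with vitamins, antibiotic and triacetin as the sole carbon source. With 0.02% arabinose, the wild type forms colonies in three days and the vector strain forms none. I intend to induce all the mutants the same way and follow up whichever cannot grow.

Go ahead and induce them. Induction hides catalytic defects when cells need only a trace of product, as in biotin complementation, where an abundant but barely active enzyme can be enough. Your cells must get all their carbon and energy from triacetin. That takes heavy flux through the esterase, which a nucleophile mutant is very unlikely to sustain. Leaving out arabinose could simply starve the wild type.

1. Wash the cells to remove carried-over nutrients.
2. Streak all five strains on your triacetin plates with 0.02% arabinose.
3. Streak them also on plates with 0.2% glycerol in place of triacetin, keeping the arabinose, to confirm that each tolerates expression.
4. Score when the wild type has clear colonies and the vector has none.

A mutant that grows on glycerol but fails on triacetin is your candidate. One that grows like the wild type probably still has its nucleophile. Misfolding would also prevent growth, so check that the candidate is soluble, then purify it and compare its activity with the wild type across a dilution series.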